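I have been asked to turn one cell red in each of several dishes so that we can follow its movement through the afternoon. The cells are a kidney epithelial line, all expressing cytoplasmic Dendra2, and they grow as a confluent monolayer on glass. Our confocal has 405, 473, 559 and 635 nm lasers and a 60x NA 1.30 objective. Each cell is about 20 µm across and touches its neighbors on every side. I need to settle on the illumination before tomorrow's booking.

My first question is what else lies in the light path. Violet light converts Dendra2 throughout its illumination cone, so in thick, densely labeled tissue it marks cells above and below the chosen one. There I would use primed conversion, scanning weak 473 nm and roughly 500-fold stronger 635 nm light together at high NA to confine the mark in depth.

These cells form a monolayer, though. Each has glass underneath and medium on top, so the cone has no second layer to convert. Conversion through the full height of the target is just what I want. Ordinary 405 nm light is the right choice.

I will focus on the middle of a cell, draw a small region well inside its borders, and scan briefly at low 405 nm power. Diffusion will spread the red protein through the cytoplasm. Between bouts I will check with 559 nm excitation, stopping once the cell is bright enough to track. Then I will confirm that its neighbors are still green and start the time lapse.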